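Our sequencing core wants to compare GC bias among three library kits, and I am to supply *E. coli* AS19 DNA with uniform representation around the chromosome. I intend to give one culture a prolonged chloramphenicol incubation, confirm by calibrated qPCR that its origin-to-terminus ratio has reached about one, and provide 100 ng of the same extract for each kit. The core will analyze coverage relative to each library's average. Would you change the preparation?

I would keep it. The concern with chloramphenicol arises when people count chromosomes in individual cells and set those counts beside rifampicin results. AS19 can come out appreciably higher with chloramphenicol, although the picture is not uniform from lab to lab. For that kind of work, I would have you run both treatments on divided cultures.

Your core is measuring relative coverage from a fixed mass of DNA, so cell number never enters the calculation. Additional complete chromosomes leave the representation of the genome unchanged. What you need is for the forks to finish, and your qPCR addresses that directly.

Add chloramphenicol at 200 µg/ml and incubate at 37 °C for a minimum of four hours. Test an aliquot, and extend the incubation if origin sequences are still in excess. When the ratio is close to one, extract the DNA, mix it well and note the treatment on the sample sheet. Then send the three 100 ng portions to the core.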